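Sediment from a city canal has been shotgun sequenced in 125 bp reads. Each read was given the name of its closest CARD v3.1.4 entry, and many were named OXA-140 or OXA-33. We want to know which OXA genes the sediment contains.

A read samples only part of a gene. If reference S is an exact piece of reference L, every read falling within S matches both equally, so tie-breaking decides its name. Hits to S are therefore also evidence for L.

Here, both entries are pieces of OXA-4. One gene thus explains both labels, and the sequences point to OXA-4 rather than the better-known OXA-1.

The procedure follows. Align matched references with their family, merge contained entries into the full-length allele, and assemble the reads. Accept that allele once a complete gene distinguishes it from its relatives.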